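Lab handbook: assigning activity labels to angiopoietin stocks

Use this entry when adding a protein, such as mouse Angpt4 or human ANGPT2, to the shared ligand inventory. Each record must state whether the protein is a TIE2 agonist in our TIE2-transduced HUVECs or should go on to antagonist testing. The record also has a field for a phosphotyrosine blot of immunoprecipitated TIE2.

1. Follow up faint blots with imaging, since mouse Angpt4 blots poorly in these cells despite activating junctional TIE2.
2. Give confluent cultures 500 ng/ml for one hour. Include unstimulated cells for the baseline and ANGPT1 to verify responsiveness.
3. Stain both phospho-Tyr992 and total TIE2, so that their ratio corrects for receptor abundance.
4. Measure that ratio by confocal microscopy at a few hundred junctions per condition across repeats, picking cells randomly to avoid bias.
5. If it exceeds baseline, enter the protein as an agonist, even with a weak band.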